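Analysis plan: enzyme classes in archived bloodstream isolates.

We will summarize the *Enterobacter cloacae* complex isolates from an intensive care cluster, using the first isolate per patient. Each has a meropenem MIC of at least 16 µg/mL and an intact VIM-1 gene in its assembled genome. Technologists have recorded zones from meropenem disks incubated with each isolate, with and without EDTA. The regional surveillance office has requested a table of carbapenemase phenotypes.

Standard interpretation will apply. An mCIM zone of 6 to 15 mm will count as positive, and a gain of at least 5 mm with EDTA will then be tabulated as a metallo-β-lactamase phenotype.

That rule needs support from serine-inhibitor testing or sequencing when resistance or a matching gene is lacking, since a dense inoculum with a weak chromosomal enzyme can produce the same pattern. Here, every isolate is resistant and already known to encode VIM-1. Positive results will therefore enter the table as metallo-β-lactamase producers without additional assays.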